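Why should the day of harvest change a drug's apparent effect? In T cells carrying an HIV reporter, cells with active viral genes are probably outgrown, while silent copies persist. A drug that both reduces integration and silences the reporter can therefore look ineffective a week later.

Heat-sensitive yeast mutants can also change during propagation, regaining their unstable protein, possibly through selected compensating mutations. Independent isolates can mislead together, since all face the same pressure. In both systems, time in culture seems to favour the least affected cells.

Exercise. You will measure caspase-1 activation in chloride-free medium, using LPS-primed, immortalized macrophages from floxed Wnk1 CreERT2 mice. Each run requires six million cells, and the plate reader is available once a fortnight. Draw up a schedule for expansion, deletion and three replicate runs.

Solution. Deleting once would leave the last replicate growing for an extra month. Nulls lose ions more readily and probably die through NLRP3, so they would dwindle like the reporter-expressing T cells, while cells that escaped deletion multiply. The phenotype would seem weaker, and parallel flasks, like the yeast isolates, could agree and still be wrong.

Lasting Wnk1 loss appears to be selected against in immortalized macrophages with an intact inflammasome. Lines lacking NLRP3, ASC or caspase-1 tolerate it, but cannot serve this assay. Keep the stock undeleted, and expand a separate batch for each run. Start 4-hydroxytamoxifen 48 hours before each assay, treat controls alike, confirm WNK1 loss by immunoblot, and measure without further passaging.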